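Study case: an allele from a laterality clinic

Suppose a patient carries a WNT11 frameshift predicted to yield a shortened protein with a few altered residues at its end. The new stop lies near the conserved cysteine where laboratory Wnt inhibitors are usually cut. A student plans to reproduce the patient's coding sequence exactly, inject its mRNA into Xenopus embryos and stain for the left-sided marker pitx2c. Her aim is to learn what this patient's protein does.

**1. Should she also move the stop codon to find a stronger inhibitor?**

No. Endpoint comparisons matter when someone designs a tool to block a Wnt, because a weak tool can make a necessary gene look unnecessary. In mRNA-injected Xenopus, for example, human WNT11 inhibits weakly at the frog-aligned length of 283 residues and better at 271, while frog Wnt11b loses strength with the same trim.

Here the patient's allele specifies the protein. Low activity would be a finding about that protein, and an improved version would be something the patient doesn't carry. She should keep the altered final residues too, since the ending can change WNT11 activity in these embryos even at a fixed length.

**2. How should she carry out the test?**

She should prepare mRNA for the exact variant and for normal full-length WNT11, and include an injection control. The established 282-residue frog Wnt11b inhibitor provides a reference for inhibition. At the 4–8 cell stage, she should deliver about 7–8 nl of 70 ng/µl mRNA into each side, aiming at dorsal mesoderm and keeping doses equal among groups. She should then fix at stages 30–32 and classify each embryo's pitx2c as left, right, bilateral or absent.

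**3. How should she read the outcome?**

If the main defect is bilateral expression, as with full-length WNT11, that supports retained signaling activity. If it is absent expression, as with the frog inhibitor, that supports interference. A distribution like the injection control means that the variant shows little activity in this assay at this dose. Length alone cannot predict which she will see. General malformations cannot separate the first two outcomes either, because full-length and shortened human WNT11 both cause them.

Her design fits her question, so she should build the exact variant and proceed.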